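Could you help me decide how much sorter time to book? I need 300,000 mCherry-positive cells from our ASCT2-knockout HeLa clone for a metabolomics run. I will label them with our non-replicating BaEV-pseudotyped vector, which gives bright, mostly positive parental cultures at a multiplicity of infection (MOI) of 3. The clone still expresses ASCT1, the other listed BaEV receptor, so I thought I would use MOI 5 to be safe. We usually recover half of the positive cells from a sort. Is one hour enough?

The usual approach is to raise the dose slightly, but human ASCT1 admits BaEV vectors very poorly, despite supporting strong cell fusion. Your effective titre could be a thousandfold below nominal. Before booking, transduce the actual clone at several doses and measure the positive fraction f, subtracting the background in identically treated cells lacking both receptors. You must sort 300,000/(f × 0.5) cells. If f is 0.1%, that means 600 million, far beyond an hour's work. Since you only need a label, I would switch to a VSV-G vector.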